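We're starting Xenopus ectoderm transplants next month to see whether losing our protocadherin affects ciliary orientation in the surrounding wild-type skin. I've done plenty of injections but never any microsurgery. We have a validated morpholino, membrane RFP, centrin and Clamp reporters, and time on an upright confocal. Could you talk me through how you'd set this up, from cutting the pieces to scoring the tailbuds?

I'd graft morphant outer ectoderm into reporter hosts at stage 10. Inject all four blastomeres animally: donors with morpholino plus membrane RFP, hosts with centrin and Clamp, starting around 100 to 200 pg per mRNA. Include control morpholino grafts every session, since wounding can disturb polarity.

Operate in clay wells in Danilchik's medium with gentamicin. Remove the vitelline membranes from the vegetal side, then peel a roughly 200 micron square of donor outer layer with an eyebrow knife and hair loop. Clear a matching patch of host ventral ectoderm and insert the graft immediately, pigment outward. Hold it under a coverslip fragment on grease feet for 30 to 60 minutes. Keep wounds away from the meniscus, which bursts them. Once healed, step down to 0.1x MMR at 16 to 18°C.

At stages 28 to 30, mount anaesthetised tailbuds flank up with spacers and take 0.4 micron steps at 63x, deep enough for side views. Score integration before polarity, since a poorly healed graft may itself turn host cilia through strain. Flag grafts that protrude, form rosettes or are ringed by elongated cells (a host membrane marker helps). Count these per condition and analyse them separately. Measure vectors from rootlet tip to basal body, calculating each cell's mean direction and spread. Compare by distance and side of the graft, since effects may be one-sided. Aim for ten embryos with flush, unflagged grafts per condition across three clutches, treating embryos as replicates.

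Practise on uninjected embryos for a week first. If peeling defeats you, inject morpholino into one ventral animal blastomere at 16 cells, accepting more ragged boundaries. This also lets you confirm an effect without surgery.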